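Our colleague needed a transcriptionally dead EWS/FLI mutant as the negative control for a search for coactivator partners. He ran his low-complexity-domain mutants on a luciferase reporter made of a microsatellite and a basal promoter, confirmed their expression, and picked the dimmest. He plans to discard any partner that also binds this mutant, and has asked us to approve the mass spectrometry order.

A mutant that barely activates an isolated microsatellite can match wild type on the native promoter and retain partial endogenous activity. His control might therefore still bind real coactivators, which he would discard. Before ordering, he should test every candidate on both the isolated repeat and about 1.6 kb of native NR0B1 promoter containing that repeat, beside wild type, empty vector and an EWS-domain deletion. He should choose one resembling the deletion on both. Since nobody knows how often these reporters disagree, he should confirm it by depletion, rescue and RNA sequencing.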